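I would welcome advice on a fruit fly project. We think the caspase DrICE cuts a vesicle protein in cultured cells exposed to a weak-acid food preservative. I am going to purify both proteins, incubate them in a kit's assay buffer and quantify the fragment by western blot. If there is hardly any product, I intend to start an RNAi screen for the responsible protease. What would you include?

Put a pH 6.5 reaction beside a pH 7.4 one from the start. Weak acids can acidify the cytosol, and neutral buffer alone can make a direct substrate look poor. That is known for caspase-8, which cuts gasdermin E markedly better at 6.5. Your fly pair may behave differently, but checking costs far less than a screen.

Replace the kit buffer with 25 mM each of MES and HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Adjust aliquots to 7.4, 7.0 and 6.5 at your incubation temperature. Begin with 2 µM vesicle protein, with and without 100 nM DrICE, and blot the 0, 30 and 120 minute samples together to compare the fraction cut. Include a caspase inhibitor and a cleavage-site mutant at 6.5, where both should prevent the fragment.

Meanwhile, measure cytosolic pH under the preservative and see whether depleting DrICE removes the cellular fragment. Should every buffer give little product, check enzyme activity, amount and incubation time. Postpone the screen until that work is done.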